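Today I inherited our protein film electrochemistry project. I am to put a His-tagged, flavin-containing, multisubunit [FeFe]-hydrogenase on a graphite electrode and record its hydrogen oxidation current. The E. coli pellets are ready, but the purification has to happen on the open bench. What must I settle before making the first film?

Lysis comes first, because dead enzyme would look like poor adsorption. Detergent cocktails can leave such complexes purifiable but almost inactive. I will therefore sonicate in ice water with 1 mM dithiothreitol and 2 mM flavin mononucleotide. Nitrogen-saturated buffer and argon over every sample should handle the oxygen. This preference is established for just one enzyme, so I will verify hydrogen-dependent benzyl viologen activity per milligram before coating anything. After checking resin compatibility, I will also compare portions with and without fresh dithionite, which reportedly slows activity loss in some relatives.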